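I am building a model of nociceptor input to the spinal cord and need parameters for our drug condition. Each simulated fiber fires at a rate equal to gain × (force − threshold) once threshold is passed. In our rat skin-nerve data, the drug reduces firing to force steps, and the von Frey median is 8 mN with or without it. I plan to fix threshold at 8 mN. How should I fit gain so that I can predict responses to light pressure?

Measure threshold more finely before fixing it, because your light-pressure predictions depend heavily on it. If the filament below 8 mN is 4 mN, true thresholds of 4.5 and 7.5 mN both read as 8. At 6 mN, one of those fibers fires and the other is silent. Your fit would wrongly assign any such shift to gain.

1. In both conditions, deliver a continuous, feedback-controlled ramp to each fiber's most sensitive spot. Try 10 mN per second up to 100 mN, adjust in pilots, and then hold rate and tip constant.
2. Use the force at the first spike as that fiber's threshold. Enter nonresponders as exceeding the maximum, and keep filament values out of this dataset.
3. Record separate sustained steps and plot firing against force minus each fiber's threshold. Converging curves favor changing the model's threshold, while differing slopes favor changing gain.
4. Share a threshold between conditions only if the confidence interval excludes a difference that would alter your predictions.

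Until then, simulate both explanations. Support for the ramp's greater sensitivity is indirect, so compare it with filaments in the new fibers.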